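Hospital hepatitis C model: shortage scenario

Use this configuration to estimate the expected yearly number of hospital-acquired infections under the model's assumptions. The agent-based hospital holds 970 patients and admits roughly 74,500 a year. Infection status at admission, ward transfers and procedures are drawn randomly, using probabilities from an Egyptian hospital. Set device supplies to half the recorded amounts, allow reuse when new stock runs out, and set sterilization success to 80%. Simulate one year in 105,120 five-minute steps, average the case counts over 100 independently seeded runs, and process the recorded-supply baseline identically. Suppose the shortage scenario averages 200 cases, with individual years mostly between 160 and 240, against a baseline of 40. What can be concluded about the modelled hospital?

Under the model's assumptions, halving device supplies raises expected hospital-acquired hepatitis C infections about fivefold, from 40 to 200, or roughly 160 extra cases a year.

One hundred runs are enough to establish this. A spread of 160 to 240 suggests a standard deviation of roughly 20 to 25 cases, so the standard error of the mean is only about 2 to 2.5, tiny beside the difference between scenarios. More runs would barely move the estimate. The wider range describes how individual years vary by chance. Because the scenarios were otherwise treated identically, the increase can be attributed to the shortage forcing reuse of imperfectly sterilized devices.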